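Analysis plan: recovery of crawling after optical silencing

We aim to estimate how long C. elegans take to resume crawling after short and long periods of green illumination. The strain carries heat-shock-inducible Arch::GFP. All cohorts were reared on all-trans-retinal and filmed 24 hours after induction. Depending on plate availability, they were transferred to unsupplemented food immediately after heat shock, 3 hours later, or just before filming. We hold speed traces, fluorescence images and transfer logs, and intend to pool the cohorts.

Cohorts will first be separated by transfer time, and only those fed retinal until filming will enter the recovery estimate. Free retinal apparently becomes inadequate within about 6 hours, whereas Arch takes about 12 to become fully effective. Both early-transfer groups should therefore show essentially no paralysis, and pooling would mistake uninterrupted crawling for instant recovery. We will not filter on fluorescence instead, because unloaded Arch is similarly bright.

For eligible animals, we will report the fraction that stopped, then compare time from light-off to resumed crawling between illumination lengths among those that did. Transfer at 24 hours is acceptable because loaded Arch remains functional for at least a day.

Replacement cohorts will recover from heat shock on 500 µM retinal food, in darkness at 20°C.

Because evidence for these timings is thin, we will run continuously fed, never-fed and early-transfer controls. Early-transfer animals will then receive retinal for 3 hours, starting 24 hours after induction, and be retested. Restored paralysis would support missing cofactor. Absent paralysis will not be taken to exclude weak silencing.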